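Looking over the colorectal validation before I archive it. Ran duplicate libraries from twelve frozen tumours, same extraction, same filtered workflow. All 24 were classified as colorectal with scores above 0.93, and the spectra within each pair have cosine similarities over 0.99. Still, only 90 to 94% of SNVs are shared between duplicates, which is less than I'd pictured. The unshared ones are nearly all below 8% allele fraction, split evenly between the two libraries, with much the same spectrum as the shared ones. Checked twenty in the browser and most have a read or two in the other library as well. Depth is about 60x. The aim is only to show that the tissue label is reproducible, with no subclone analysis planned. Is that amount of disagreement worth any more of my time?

No, you can archive it. Sharing 90 to 94% of SNVs between duplicate libraries is a good result at 60x, and you've shown that the tissue label is reproducible.

The disagreement is what read sampling predicts. A variant at 5% allele fraction gets about three supporting reads on average, so it can easily get five in one library and be called, but only one or two in the other and be missed. The even split, similar spectra and supporting reads in the partner library all fit real variants near the detection limit. Deeper sequencing or looser filters would add nothing useful for this purpose.

For the record, you could write: "All twelve duplicate pairs were classified as colorectal, with all scores above 0.93 and within-pair spectrum cosine similarities above 0.99. SNV concordance was 90 to 94%, with discordant calls nearly all below 8% allele fraction, consistent with sampling at 60x. These results support reproducibility from library preparation onwards in frozen colorectal tumours."

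Add whether you calculated sharing against the union of calls or against each library's total, since the two give different percentages, and save the workflow and classifier versions alongside the VCFs. Those pairs will make a handy baseline when you next update the pipeline.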